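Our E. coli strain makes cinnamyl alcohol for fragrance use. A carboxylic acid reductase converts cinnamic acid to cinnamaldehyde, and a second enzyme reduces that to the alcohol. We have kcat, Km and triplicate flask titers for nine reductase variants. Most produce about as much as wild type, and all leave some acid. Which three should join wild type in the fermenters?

Aldehyde forms at v = kcat × S/(Km + S) per enzyme, where S is acid concentration. At low flask flux, removal can keep pace. At fermenter flux, formation may exceed removal, and the surplus injures cells or reoxidizes to acid. Leftover acid can therefore mean excessive speed, and a much slower variant with ordinary flask results can win.

So calculate v over plausible S for variants with normal growth and roughly wild-type titer. Run the slowest, the best producer, and one filling the largest activity gap. Evidence for slow winners is thin, so replicate any gain.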